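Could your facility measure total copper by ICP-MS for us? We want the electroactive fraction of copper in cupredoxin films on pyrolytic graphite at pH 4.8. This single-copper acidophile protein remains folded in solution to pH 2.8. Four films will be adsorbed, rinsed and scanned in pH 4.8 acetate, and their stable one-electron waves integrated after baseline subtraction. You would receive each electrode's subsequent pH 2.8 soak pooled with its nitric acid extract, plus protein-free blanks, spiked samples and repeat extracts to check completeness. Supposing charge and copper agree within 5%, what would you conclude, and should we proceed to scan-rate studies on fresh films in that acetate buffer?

The charge counts copper that exchanges electrons at pH 4.8, while ICP-MS counts whatever is later recovered from the same electrode, so the ratio depends on whether copper can enter or leave between the two measurements. The pH 2.8 soak is the obvious opportunity. Stability in solution does not guarantee that an adsorbed protein stays attached or keeps its metal at that pH. However, the soak is pooled with the nitric acid extract, so anything released still reaches us, and the plasma is indifferent to whether the protein was folded. The charge has already been recorded by then and cannot be affected.

Incomplete extraction would inflate the apparent electroactive fraction and could conceal silent copper, but the repeat extracts test for that. Copper from the graphite, buffer or acid would lower the fraction, and the protein-free blanks reveal it. The spikes cover differences in response between your extracts and our standards. Substantial desorption during scanning is hard to reconcile with stable waves, and variation in coverage cancels because each film is compared with itself. Baseline subtraction leaves some uncertainty in the charge, enough that I would not distinguish 95% from 100%, but it is unlikely to cancel a large inactive population in all four films.

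Agreement would therefore support the conclusion that essentially all the copper in these films is electroactive at pH 4.8, at the scan rate used and within the measurement uncertainty. It would say nothing about protein that carries no copper, but that does not enter the fraction you want. The fresh films will be prepared and scanned in the same acetate, and will be in the same state as the test films were when their charge was measured, so the result should carry over.

Yes, send the samples as described, and if charge and copper agree within 5%, proceed to the scan-rate studies on fresh films.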